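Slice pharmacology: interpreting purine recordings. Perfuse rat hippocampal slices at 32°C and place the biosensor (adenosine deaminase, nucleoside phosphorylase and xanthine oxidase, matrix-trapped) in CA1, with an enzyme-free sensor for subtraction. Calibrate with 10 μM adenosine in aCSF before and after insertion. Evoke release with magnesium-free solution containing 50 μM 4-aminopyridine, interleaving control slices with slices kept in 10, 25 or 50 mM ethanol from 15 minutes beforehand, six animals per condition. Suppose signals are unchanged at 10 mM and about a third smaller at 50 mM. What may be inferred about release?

The obvious reading is that 50 mM ethanol reduces evoked purine release, while 10 mM has no detectable effect. Ethanol inhibition of the sensor's enzymes could mimic this, and a reversible effect would escape calibration in plain aCSF. However, 50 mM is only about 0.3% by volume, well below the several percent or more usually needed to disturb such enzymes, so losing a third of the response this way is implausible. Lasting sensitivity loss would appear in the final calibration, and direct electrode effects are subtracted. The reading therefore holds: at 50 mM, evoked release of adenosine and its breakdown products, which the sensor measures together, falls by about a third.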